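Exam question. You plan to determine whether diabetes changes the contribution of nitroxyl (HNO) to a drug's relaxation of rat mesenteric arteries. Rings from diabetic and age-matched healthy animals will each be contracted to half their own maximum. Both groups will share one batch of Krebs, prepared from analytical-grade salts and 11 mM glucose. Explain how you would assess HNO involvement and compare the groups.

Model answer. Although diabetes can alter contractility, setting each ring to the same relative tone addresses that concern.

Comparing mechanisms between groups also requires a probe that works in both. A scavenger must compete with every other fate of its target, and those fates can depend on tissue as well as medium. Identical treatment therefore need not give identical sensitivity, and a blind spot in one group can pass for biology.

This applies to L-cysteine, the usual HNO scavenger, in Krebs with no chelator. At 3 mM, added minutes beforehand, it can leave the response to the known donor Angeli's salt almost untouched in healthy arteries, yet shift it severalfold in diabetic ones. The failure probably reflects copper-dependent oxidation of HNO to nitric oxide. A drug acting through HNO in both groups could thus seem to do so only in diabetes.

I would include about 26 µM EDTA throughout, because it restores inhibition in healthy vessels. In each group, I would record full curves to the drug and Angeli's salt, with and without 3 mM cysteine added five minutes earlier. I would report control pEC50 minus pEC50 with cysteine, and the change in maximum, both with confidence intervals. A rightward shift or a depressed maximum would support HNO involvement without proving it. I would compare the groups only once cysteine had inhibited Angeli's salt in both.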